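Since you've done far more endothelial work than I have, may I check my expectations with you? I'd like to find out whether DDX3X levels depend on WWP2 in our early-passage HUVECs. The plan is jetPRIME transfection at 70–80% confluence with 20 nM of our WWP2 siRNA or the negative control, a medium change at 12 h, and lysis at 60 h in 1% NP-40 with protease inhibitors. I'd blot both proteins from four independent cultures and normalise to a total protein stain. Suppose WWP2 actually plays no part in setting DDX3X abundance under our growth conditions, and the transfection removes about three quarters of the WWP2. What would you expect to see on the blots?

Routine siRNA protocols were largely worked out in robust cell lines, and they assume that the cells tolerate transfection and the protein stays extractable. Primary HUVECs are more sensitive, and stress can move DDX3X into granules that partly pellet after NP-40 lysis. To mislead you, though, that shift would have to be substantial, differ between the two siRNAs and persist for 48 hours after the medium change. With matched reagent exposure and healthy monolayers, that is unlikely, and most DDX3X should be soluble.

Your WWP2 siRNA could also repress partly matching transcripts, which the negative control would not reproduce. That does happen at 20 nM, but such effects are mostly modest, and this sequence would have to hit DDX3X or one of its regulators hard enough to show on a blot. Nothing here suggests that it does. A second siRNA would matter chiefly if you saw a change.

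I would therefore expect the WWP2 band to fall to about 25% of control, while DDX3X, at roughly 73 kDa, looks the same in both lanes. After total protein normalisation, the four DDX3X ratios should scatter around 1.0, by perhaps 10–20% as a rough estimate, with no consistent direction. Your plan is reasonable as it stands.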